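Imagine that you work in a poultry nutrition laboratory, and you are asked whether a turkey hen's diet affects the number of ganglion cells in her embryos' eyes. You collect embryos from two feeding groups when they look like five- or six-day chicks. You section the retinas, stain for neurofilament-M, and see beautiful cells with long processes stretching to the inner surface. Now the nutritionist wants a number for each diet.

What would you actually be counting? The chick teaches us that neurofilament-M and RA4 mark a passing phase in the life of every kind of retinal neuron. Future amacrine and horizontal cells even make the same inward journey. Your total would probably be substantially inflated, although the excess has not been measured.

So we ask three questions of each cell. Does it express Islet1? If so, it is a candidate. Does it express Prox1? Then we drop it as a horizontal cell. And, at the six-day equivalent or whenever development runs fast, does it express choline acetyltransferase? Then we drop it as a cholinergic amacrine cell.

At the bench, match stages and cut ten-micrometer sections from the same central spot. Begin with Islet1 antibody at 1:50 and Prox1 at 1:5,000, add DAPI, and count through the full depth in thin confocal planes.

Remember that this rule holds only through about chick day six, and that turkeys need their own validation. In both diet groups, look for agreement with Brn3a and absence of AP2α.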